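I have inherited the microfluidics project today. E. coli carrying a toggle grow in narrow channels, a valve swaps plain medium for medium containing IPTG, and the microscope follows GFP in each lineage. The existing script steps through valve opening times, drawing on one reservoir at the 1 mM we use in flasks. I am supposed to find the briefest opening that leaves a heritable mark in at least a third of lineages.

With one reservoir, I would only learn the answer for 1 mM. That dose was chosen for cells sitting in inducer indefinitely. A higher one probably inactivates the repressor faster, and a fivefold increase could be the difference between hours and half an hour. Precise valve timing will not reveal that, so my main change is to add reservoirs.

First, I will run 1, 2.5, 5 and 10 mM for 15, 30 and 60 minutes each, plus a long exposure known to work. Every combination gets previously uninduced cells. A tracer dye will tell me how long the medium really spends at the channels, and elongation rates will show whether high doses hurt.

Second, I will flush thoroughly, as the equivalent of two washes, and allow several divisions in plain medium. A strain without the feedback repressor gets identical pulses. It has to go dark, or I could be mistaking IPTG in the tubing or slowly fading GFP for memory.

Third, I will call each lineage on or off against uninduced channels. Pulsed cells can be three or four times dimmer than continuously induced ones, so a cutoff based on the bright control could miss them.

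Fourth, I will pick the shortest opening at each dose that switches a third of lineages. If the top dose is still improving matters, I will go higher until the response flattens or growth slows, then add times near the boundary. I should not expect every lineage to switch, even on the plateau.

Fifth, I will follow the marked lineages for as long as the project needs them, in the intended medium. Persistence under constant feeding may not carry over to a flask.

My answer will give duration, dose, switched fraction and time since flushing. Evidence for the size of the speedup is thin, so this grid has to settle it for our circuit.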